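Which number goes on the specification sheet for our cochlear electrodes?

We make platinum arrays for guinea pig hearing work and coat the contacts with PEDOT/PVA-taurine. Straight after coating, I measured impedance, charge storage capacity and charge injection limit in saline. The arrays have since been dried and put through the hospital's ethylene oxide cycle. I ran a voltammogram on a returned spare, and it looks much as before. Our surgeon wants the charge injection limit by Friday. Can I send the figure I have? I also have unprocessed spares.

**Best answer**

Pulse-test the returned arrays first, because your figure is probably too high now. Drying followed by ethylene oxide tends to reduce this coating's injection limit, despite the cool cycle and covalently bound dopant. Your voltammogram can't settle the matter. A slow sweep counts charge available over seconds, and that can look intact while less is available during a brief pulse.

The evidence is thin, the cause is unproven and there is no accepted correction factor, so use your unprocessed spares to find the loss in your design.

1. Give them 24 hours in buffered saline, then record impedance, storage capacity and injection limit.
2. For the limit, use charge-balanced biphasic pulses at one phase width, say 100 µs. Take the voltage ending the cathodic phase and subtract the instantaneous access voltage. Turn up the current until what remains is −0.6 V versus Ag/AgCl. The limit is that current × phase width ÷ geometric contact area.
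3. Dry, sterilise, aerate and fully rehydrate those same arrays, then retest with identical settings. Have a few others only dried and rehydrated, so you can tell what the gas cycle adds.
4. Average the contacts on each array and divide its after value by its before value. **Take the specification and its tolerance from the sterilised arrays.**
5. Push dry test arrays into 0.6% agarose at 2–6 mm/s, measuring in the gel and after removal. Expect little change from the sterilised value.
6. Look for lifting under a microscope, since good readings don't rule it out. Gel can also miss damage that happens in an animal. Favour a low-swelling coating, implant it dry and avoid reinsertion.

For Friday, fully rehydrate some returned spares and do step 2. Label the result as a saline value, and recheck polarisation in the cochlea at your working pulse width.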